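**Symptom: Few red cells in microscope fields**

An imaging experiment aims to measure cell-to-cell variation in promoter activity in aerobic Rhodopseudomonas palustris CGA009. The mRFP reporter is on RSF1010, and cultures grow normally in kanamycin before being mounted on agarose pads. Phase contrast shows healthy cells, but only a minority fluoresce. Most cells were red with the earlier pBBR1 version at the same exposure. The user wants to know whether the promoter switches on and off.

**Likely cause:** The dark cells may lack plasmid, which imaging alone cannot distinguish from a silent promoter. Kanamycin suffices for pBBR1 with mRFP but can fail with RSF1010 or lacZ.

**Check:** Quantify the marker and chromosomal dxs by qPCR in total DNA from the imaged strain. A marker/dxs ratio under one indicates poor maintenance.

**Remedy:** Switch to gentamicin resistance, the better default in CGA009, at 300 µg/mL. Confirm that the drug halts wild type promptly and leaves no survivors after ten days on antibiotic-free agar. Remeasure copy number in the rebuilt reporter before interpreting variation.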